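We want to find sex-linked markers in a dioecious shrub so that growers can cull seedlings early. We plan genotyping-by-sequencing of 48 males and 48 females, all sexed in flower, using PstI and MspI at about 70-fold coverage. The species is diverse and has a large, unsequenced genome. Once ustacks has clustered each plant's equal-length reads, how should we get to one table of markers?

Wrongly sexed plants are the first concern in most such screens, but flowers settle that for yours.

Your search depends on recognising the same item in many independently assembled collections. Whatever the matching step drops is never tested, and leaves no sign that it existed. Abundant data may even aggravate this, if piled-up errors make a good locus look repetitive, though nobody has established that mechanism.

Here the customary matching tool is cstacks, which can silently lose most shared tags, particularly at high depth. A small sex-linked region might carry only a handful, so you could miss it altogether.

Merge with another round of ustacks. Give every consensus sequence a unique name containing its plant's identifier, pool them as a FASTQ file with uniformly high qualities, and run with `-m 1 -M 2 -N 4`. Filter on the number of distinct plants per cluster, accepting tags found in half of either sex so that sex-limited ones survive. Then use all-against-all blastn to reduce each group with at least 98% identity to one tag. If X and Y alleles remain separate references, the very SNPs you want will be hidden. Finally, align with Bowtie 2 and call with GATK, asking for about eight reads per genotype.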